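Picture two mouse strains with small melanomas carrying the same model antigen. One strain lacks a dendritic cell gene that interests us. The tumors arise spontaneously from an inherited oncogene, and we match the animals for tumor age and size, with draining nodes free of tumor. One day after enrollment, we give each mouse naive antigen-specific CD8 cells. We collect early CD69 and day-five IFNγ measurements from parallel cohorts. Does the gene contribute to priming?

Compare donor IFNγ directly between the strains, mouse by mouse, and use CD69 to see whether recognition also changed. You would distrust a transfer made one day after injecting a tumor, since the dying inoculum probably creates a response that settled nodules cannot match. Here, nobody injected a tumor. Enrollment is just a date in a notebook, and the ordinary comparison stands. Reports conflict on how well small tumors generate effectors, so check that in your gene-intact animals, then read a reduction in the knockouts as evidence that the gene contributes.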